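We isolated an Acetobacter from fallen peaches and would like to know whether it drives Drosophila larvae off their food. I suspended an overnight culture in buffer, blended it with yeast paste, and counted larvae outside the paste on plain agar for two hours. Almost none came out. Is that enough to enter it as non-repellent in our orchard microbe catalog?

Retest it on nutrient agar first. Even Ecc15, an Erwinia strain that repels larvae, fails on plain agar, apparently because overnight cells need nutrients from the plate to restart metabolism. Blending them with yeast is not enough.

Give your patches 30 minutes on LB or apple-juice agar, then add larvae and follow them for 2.5 hours and beyond. Run plain agar alongside, with clean yeast and Ecc15 controls on both surfaces. Your isolate may behave differently, since nutrients do not make every species repellent. If only Ecc15 causes escape, enter "no avoidance" with the substrates and durations tested.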